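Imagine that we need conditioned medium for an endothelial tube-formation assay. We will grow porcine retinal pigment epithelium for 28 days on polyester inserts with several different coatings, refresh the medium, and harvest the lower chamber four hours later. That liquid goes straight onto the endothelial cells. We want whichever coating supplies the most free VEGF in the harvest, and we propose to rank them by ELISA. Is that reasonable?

It is. Some of you will remember that four-hour VEGF readings can mislead in pig cultures of this age. In 10% serum, the basal:apical ratio comes out around one on laminin and below one on poly-D-lysine, while bestrophin-1 occupies its proper basolateral position. That matters when somebody uses the ratio to declare that a coating fails to polarize cells.

But look at what we are asking. The endothelial cells receive only the liquid, and soluble VEGF in that liquid is our endpoint. If a coating yields less, then it delivers less, whatever the explanation. We are making no claim about polarity, and staining a membrane protein would not change the order.

So keep the insert area, medium, volume and collection time the same throughout. Measure basal VEGF, subtract the reading for unconditioned medium, and multiply by the harvested volume to get the yield per insert. Average across independent preparations, rank the coatings, and use the one that supplies the most.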